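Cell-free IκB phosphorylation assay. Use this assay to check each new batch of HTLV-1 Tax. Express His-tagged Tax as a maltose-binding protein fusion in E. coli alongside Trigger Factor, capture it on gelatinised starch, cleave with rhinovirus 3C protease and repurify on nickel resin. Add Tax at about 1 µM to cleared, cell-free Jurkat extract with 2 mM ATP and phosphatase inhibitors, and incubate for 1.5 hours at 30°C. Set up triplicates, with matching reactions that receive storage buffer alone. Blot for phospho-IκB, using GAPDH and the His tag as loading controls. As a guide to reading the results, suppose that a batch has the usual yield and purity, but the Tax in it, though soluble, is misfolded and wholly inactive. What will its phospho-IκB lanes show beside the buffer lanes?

Let's start with what makes the band. The antibody sees IκB phosphorylated by the extract's own IKK complex, which active Tax stimulates by engaging NEMO and the ubiquitin machinery. If we take away Tax function, we still have resting kinase activity, ATP and phosphatase inhibitors together for 90 minutes, so some phospho-IκB can accumulate. The buffer lanes will have that same background.

Could anything else in the preparation raise it? Our protein comes from E. coli, and storage buffer doesn't control for bacterial carryover. Endotoxin is the obvious candidate, and some may well survive purification. However, it signals to IKK through TLR4 and MD-2, with adaptors assembling at a membrane. Jurkat cells respond poorly to it even when intact, and a cleared extract lacks that organised receptor system. Cytosolic sensors for peptidoglycan fragments or ADP-heptose avoid that objection, but these small molecules should largely wash away over two different affinity steps. We would need both substantial carryover and a working sensor pathway in the extract, which is an unlikely combination. Nor would we expect residual Trigger Factor, maltose-binding protein or 3C protease to turn on IKK.

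We might also wonder whether 1 µM of misfolded protein could stimulate the kinase nonspecifically. That would take productive clustering of IKK or assembly of suitable ubiquitin chains. Misfolded protein is much more likely to be bound by chaperones, and at roughly 0.04 mg/mL it is a small addition to an extract typically containing several mg/mL of protein.

So we should see phospho-IκB lanes that look like the buffer lanes, with the same faint or absent band. GAPDH will be even throughout, and the His blot will show the usual Tax band only where Tax was added, because the tag is detected regardless of folding. The batch would correctly fail the check despite its normal yield and purity.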